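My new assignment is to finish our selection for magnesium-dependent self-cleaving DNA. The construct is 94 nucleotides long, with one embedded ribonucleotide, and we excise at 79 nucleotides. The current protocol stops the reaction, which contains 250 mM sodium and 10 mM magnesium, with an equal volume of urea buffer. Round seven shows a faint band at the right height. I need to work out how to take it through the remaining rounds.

I need proof of scission before enriching this band further. Our stop leaves enough sodium for uncut guanine-rich strands to fold, remain compact in the gel, and get harvested as product. I will elute some of the band, heat it salt-free, and promptly rerun it against markers. A return to 94 nucleotides means it is intact.

From now on I will chelate with twofold excess EDTA, precipitate with ethanol, rinse with 70% ethanol, and resuspend in unsalted 7 M urea with EDTA. After five minutes at 90 °C, I must load instantly, because refolding takes only minutes.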